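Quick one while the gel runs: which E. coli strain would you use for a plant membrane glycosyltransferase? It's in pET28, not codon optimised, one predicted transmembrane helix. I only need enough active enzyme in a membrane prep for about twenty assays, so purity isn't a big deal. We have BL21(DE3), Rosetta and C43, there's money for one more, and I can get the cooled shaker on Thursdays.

I'd use Rosetta, provided yours is the DE3 version. With an unoptimised plant gene and only one helix, rare codons are a likelier obstacle than membrane toxicity.

Grow 500 ml in TB with 50 µg/ml kanamycin and 34 µg/ml chloramphenicol to an OD600 of about 0.6. Cool it, add 0.2 mM IPTG and shake at 18 °C from Thursday into Friday morning. Lyse, clear at 10,000 g, then pellet the membranes at 100,000 g for an hour. Freeze single-use aliquots at minus 80 °C in buffer with 10% glycerol.

Make empty-vector membranes alongside, since E. coli has its own glycosyltransferases. Judge by activity and an anti-His blot, then adjust:

- If growth collapses after induction, try C43, ideally carrying the pRARE plasmid from Rosetta.
- If the protein is mostly in the low-speed pellet, check lysis and drop to 0.05 mM IPTG. If the helix is an N-terminal anchor, removing it often helps, but assay the soluble fraction too.
- If it reaches the membranes but is inactive, and is a Golgi enzyme likely to need disulfides, spend the money on SHuffle T7 Express for the truncated version.

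I'd hold off buying until you've seen the first prep. Some plant glycosyltransferases need glycosylation or a partner protein, so your best fallback is microsomes from transiently expressing Nicotiana benthamiana leaves.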